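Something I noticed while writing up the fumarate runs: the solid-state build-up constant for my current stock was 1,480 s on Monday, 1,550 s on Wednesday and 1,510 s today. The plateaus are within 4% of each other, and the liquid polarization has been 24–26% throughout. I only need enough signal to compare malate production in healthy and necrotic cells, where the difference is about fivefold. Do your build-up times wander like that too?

That much wander is normal, and nothing here needs fixing. Your three constants lie within about 2.5% of their mean, with no trend, and small differences in bath temperature, cup position or the fit itself will easily do that. The steady plateaus and 24 to 26% in the liquid say that the stock and polarizer are behaving well.

For the write-up, report 1,510 ± 35 s (mean and standard deviation, n = 3) along with the polarization range. Polarizing for about 75 minutes gets you to 95% of the plateau on any of those days, so you can keep one fixed schedule.

A fivefold difference in malate dwarfs this variation, and expressing malate relative to fumarate or total carbon signal cancels the polarization anyway. Keep cell number, fumarate concentration and acquisition timing matched between the groups, and carry on with the comparison. I'd only look again if the build-up time drifted steadily by 15 to 20% or the liquid polarization fell with it.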